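A change meant to stop a molecular interaction often only weakens it, and whatever gets through is then credited to something else.

The traditional mutation of one binding site for the stress signal ppGpp on bacterial RNA polymerase spares most contacts with the signal's guanine. Cells tolerate DNA damage fairly well, possibly because binding persists, so the site looks minor. Mutating the guanine pocket reveals its importance.

Likewise, methylation protects DNA from the enzyme Eco72I, but a methyl group on one strand still permits substantial overnight cutting, for unknown reasons. Anyone assuming complete protection would count the cut molecules as unmethylated. In both cases, a partial block is read as total.

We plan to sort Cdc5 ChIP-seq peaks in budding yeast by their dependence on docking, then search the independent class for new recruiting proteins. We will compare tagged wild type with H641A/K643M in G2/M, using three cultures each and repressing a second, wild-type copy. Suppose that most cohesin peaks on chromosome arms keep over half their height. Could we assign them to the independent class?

No, because this sorting equates two substitutions with complete loss of docking. Like the polymerase allele, this one removes phosphate contacts and spares the rest of the pocket. Like the cut DNA, surviving peaks would be put in the wrong class, sending us after recruiters that may not exist.

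This phosphate-pincer mutant retains about 50–70% of the signal at cohesin sites that depend almost wholly on docking. The intact peptide-binding cleft may be responsible, though that is untested. Before classifying peaks:

1. Make an allele that alters the cleft, either W517F/V518A/L530A or W517F/H641A/K643M.
2. Repress the wild-type copy for about 30 minutes in G1, and maintain repression into G2/M.
3. Check that protein levels match, and subtract untagged background.
4. Seek other recruiters only at peaks that survive cleft disruption, as subtelomeric signal does in W517F/V518A/L530A.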